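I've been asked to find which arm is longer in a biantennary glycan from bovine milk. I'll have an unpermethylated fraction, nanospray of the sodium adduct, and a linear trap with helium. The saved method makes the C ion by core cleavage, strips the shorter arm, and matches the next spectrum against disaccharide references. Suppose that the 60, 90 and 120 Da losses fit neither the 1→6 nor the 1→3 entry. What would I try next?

Before repurifying anything, I should ask whether a pure sample ought to match. My ion is carved out of something larger, whereas the reference ions start out unbranched. Library matching assumes that the way a species was produced leaves no mark on its behaviour. If it does leave one, a single compound can fall between two entries and look like a blend.

If my longer arm is at position 6, the final preparatory cut takes off the 3-arm. That particular route raises the ratio of the 90 Da loss to the 60 Da loss from about 0.7 to about 1.5. I couldn't have deduced this, and its cause is unknown. It pushes the spectrum towards 1→3, so I might name the wrong arm or waste the fraction chasing a second isomer.

My next experiment will therefore start again from intact glycan, with the shorter arm off first and the core off last. A longer 6-arm should go from about 4:6:1 to about 5:3.5:1. I'll run a known glycan both ways too, as those figures come from a single trap. I'll suspect a mixture only if the 90 Da loss overshoots its route's range, roughly 7 against 4 or 4.5 against 5, and assign 1→3 only when it reaches five times each of the other losses.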